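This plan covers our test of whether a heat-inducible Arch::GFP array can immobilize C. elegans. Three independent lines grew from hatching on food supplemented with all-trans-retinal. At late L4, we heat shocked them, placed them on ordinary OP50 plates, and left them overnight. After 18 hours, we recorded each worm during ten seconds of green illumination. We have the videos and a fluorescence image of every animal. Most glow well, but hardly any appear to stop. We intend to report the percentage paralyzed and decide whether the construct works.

A quick tally would label the construct inactive, although its protein probably never received enough cofactor. Free retinal appears to become insufficient about 6 hours after feeding ends, whereas induced Arch takes about 12 hours to reach full effect. Our transfer separated the supply from the protein, so essentially no paralysis is expected even from a good line. Restricting the analysis to bright worms will not help, because the fusion glows about equally well without retinal.

We will proceed as follows.

1. We will label the existing videos as early withdrawal and exclude them from the verdict on the construct.
2. At 24 hours after induction, we will give remaining fluorescent nonresponders bacteria containing 500 µM retinal for at least 3 hours, then retest. Restored stopping will point to missing cofactor.
3. For the main estimate, we will heat shock fresh late L4 larvae at 37°C for 30 minutes and **recover them on 500 µM retinal plates**, in darkness at 20°C. This is the decisive change.
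4. We will run a never-fed group and our original schedule alongside them. We expect those two groups to look alike.
5. We will score between 12 and 24 hours, because responses are still developing earlier and have largely faded by the third day. Any move to ordinary plates will wait until 24 hours, after which loaded Arch should work for another day or more.
6. We will divide measured 550 nm power by illuminated area and test several intensities. About half of the worms should stop at 2–5 mW/mm², and nearly all at 11–16 mW/mm².

We will report stopped and total counts for each line, schedule and intensity. The depletion time rests on limited behavioral evidence, so our controls will serve as the local check. Continued crawling will not be taken to exclude weak silencing.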